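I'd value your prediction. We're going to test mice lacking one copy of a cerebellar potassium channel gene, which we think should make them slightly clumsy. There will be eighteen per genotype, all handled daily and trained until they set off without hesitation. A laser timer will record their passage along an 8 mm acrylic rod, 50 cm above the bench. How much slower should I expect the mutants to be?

The familiar worry is that nervous mice will stall at the start, but your training criterion covers that. What catches my eye is that you weaken one ability and then measure an outcome that can be reached without it. In such designs a fallback often keeps the numbers normal.

There is a similar puzzle in nematodes, where a defective egg-passing pouch can seem to empty properly until the worm is held still. Movement of the whole body may be doing some of the work, though that is unproven.

Your mice can recruit the whole body too, by lying on the rod and pulling themselves along. The laser would accept this as good walking, and you might abandon a real phenotype.

So they may not be slower at all, since mildly affected mice can sometimes crawl at about a control's walking pace. Experience differs between laboratories, and some crawling lines do lag. Find out for yours by comparing crawls with walks on the same rod.

Add 12, 10 and 6 mm rods, because some deficits show only at intermediate sizes and others only at the finest. Film three trials on each, widest first. Before looking at times, score the coded videos: belly clear with paws on top is a walk, dragging or clasping is a crawl, and a fall, jump or rescue is a failure. For each diameter, compare walks per attempt, times and slips, with the mouse as your unit.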